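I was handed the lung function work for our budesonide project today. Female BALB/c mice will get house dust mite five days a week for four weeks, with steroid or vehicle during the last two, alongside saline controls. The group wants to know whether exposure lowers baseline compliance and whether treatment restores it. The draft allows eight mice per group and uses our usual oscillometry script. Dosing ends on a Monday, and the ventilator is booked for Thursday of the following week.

The maneuver is the first thing I must change. Oscillometry will probably show a deficit of only about 3%, leaving almost nothing for the steroid to restore. A partial loop gives about 6%, even if it reaches 40 cmH₂O. A full-range loop from degassed lungs should give around 35%, probably helped by every lung starting equally empty. That will be my primary outcome.

I also need an earlier booking. By day ten I would lose about half the deficit, so I will measure within three days of the final dose.

My sequence for each mouse will be as follows.

1. I will collect oscillometry and any partial loops first, since the animal will not survive degassing.
2. With deep anesthesia confirmed, I will ventilate on pure oxygen for about five minutes and close the airway for about five while the gas is absorbed. I should check those times against our instrument's settings.
3. I will inflate slowly to 40 cmH₂O and take the delivered volume as total lung capacity (TLC).
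4. I will deflate to −10 cmH₂O. What remains is residual volume, and subtracting it from TLC gives vital capacity.
5. I will fit C = ΔV/ΔP on the straight deflation segment, around 3–7 cmH₂O, keeping one window for everyone. I will also express deflation volume at 10 cmH₂O as a percentage of TLC.
6. I will look for leaks and incomplete degassing. Untreated allergic mice should have roughly a quarter less TLC, and C should fall as lavage eosinophils rise.

Eight mice may be too few for a partial rescue. My expectations come from one laboratory's untreated animals, so I need a pilot to obtain the deficit Δ and its SD. Then n ≈ 16[SD/(fΔ)]² per group, where f is the fraction reversed. Detecting half reversal takes four times as many mice as complete reversal.

When writing up, I will label each maneuver and never call compliance normal on oscillometry alone. Lower C could reflect fluid in the airspaces, so it will not establish remodeling, and it does not measure hyperresponsiveness.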